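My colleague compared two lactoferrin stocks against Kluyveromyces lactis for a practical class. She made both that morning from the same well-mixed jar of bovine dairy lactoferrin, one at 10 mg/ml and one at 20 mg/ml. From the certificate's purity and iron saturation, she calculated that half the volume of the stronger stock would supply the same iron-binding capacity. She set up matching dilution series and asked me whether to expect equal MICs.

Review: Her reasoning holds. Binding capacity becomes misleading when products differ in fragment content, since intact lactoferrin can be an order of magnitude weaker than fragment-rich powder even after its iron is removed. These fresh stocks came from one jar, so they share both their fragment profile and their iron status. Gels and separate iron treatments would add nothing to this comparison. She should read the plates at the same endpoint, express the MICs as final protein concentrations, and expect agreement within one twofold step.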